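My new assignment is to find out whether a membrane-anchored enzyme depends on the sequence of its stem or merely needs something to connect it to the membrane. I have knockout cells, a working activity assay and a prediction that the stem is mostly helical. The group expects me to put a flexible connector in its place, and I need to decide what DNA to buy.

I should buy at least three linkers: one minimal, one near the native residue count, and my leading candidate at 50–60% of that count. Equal counts would leave length uncontrolled, since a flexible chain can stretch over twice as far as a helix. Both excess and insufficient length can reduce activity. No optimum is established, so I'll compare each with wild type, normalize for expression, and judge from the best. A single full rescue makes the sequence unnecessary for activity in this setting, whereas a single failure tells me little.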